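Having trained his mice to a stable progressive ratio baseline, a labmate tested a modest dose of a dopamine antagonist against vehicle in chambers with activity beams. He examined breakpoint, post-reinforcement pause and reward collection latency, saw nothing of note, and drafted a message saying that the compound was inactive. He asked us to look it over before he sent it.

His three measures all reflect practised behaviour, which can persist under dopamine blockade that already suppresses spontaneous movement. Their agreement therefore cannot establish inactivity. He should convert each beam's count to breaks per minute, since session lengths differ, and compare drug with matched vehicle sessions within animals, keeping front and rear separate. Consistently lower rates would mean that the compound is active despite normal performance. This pattern rests on little evidence and will not appear with every regimen, so the message should wait until he has checked.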